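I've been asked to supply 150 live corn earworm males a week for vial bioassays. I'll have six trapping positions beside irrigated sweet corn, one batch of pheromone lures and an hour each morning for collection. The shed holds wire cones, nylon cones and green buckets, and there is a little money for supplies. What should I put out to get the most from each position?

With the same lure these will all smell much alike, but they will look very different. An animal following a scent may also need a visible target, so equal bait needn't mean equal arrivals. Against corn leaves, gray wire and green plastic would both be dim. If I simply took the biggest cone, I could miss my quota with plenty of moths flying.

Earworm males seem to use brightness contrast at night, and bare wire can catch under half what white nylon does. White cheesecloth improves wire cones by a variable amount and may even put them ahead of nylon, though the evidence for that is thin.

I'll wrap cones and collectors separately in white cheesecloth, keep the funnels open and center each lure in the entrance. To start, I'll run two blocks of wrapped, bare and nylon traps, rotated nightly, and let catch and survival decide what fills all six positions.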